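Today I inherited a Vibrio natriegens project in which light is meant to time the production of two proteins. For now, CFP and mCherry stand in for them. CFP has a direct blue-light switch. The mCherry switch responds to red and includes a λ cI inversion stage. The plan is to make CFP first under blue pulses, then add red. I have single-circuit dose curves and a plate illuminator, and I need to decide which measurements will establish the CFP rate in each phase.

My first instinct is to reuse the single-circuit curve for phase one and allow for burden in phase two. But what is the red circuit doing during phase one? It is making cI to keep mCherry off. That repressor can reduce expression from circuits never designed to respond to it, so CFP might be weakest before red arrives.

My table therefore reads: blue alone, high cI, CFP possibly reduced; blue plus red, low cI, CFP possibly restored. I will measure both proteins in the combined strain over a grid of both lights, including zero and dim red. For pulses, average intensity is peak intensity times the fraction of time on.

At matched blue and culture age, I will divide background-corrected CFP per OD with red by the value without. Above one suggests suppression linked to cI, below one suggests burden, and near one leaves cancellation possible.

I also need the red sensor without its inverter alongside the CFP circuit. Losing the red dependence would implicate the inverter, though this control reverses the response and does not match load. Support comes only from E. coli, so I will assume no effect size here.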